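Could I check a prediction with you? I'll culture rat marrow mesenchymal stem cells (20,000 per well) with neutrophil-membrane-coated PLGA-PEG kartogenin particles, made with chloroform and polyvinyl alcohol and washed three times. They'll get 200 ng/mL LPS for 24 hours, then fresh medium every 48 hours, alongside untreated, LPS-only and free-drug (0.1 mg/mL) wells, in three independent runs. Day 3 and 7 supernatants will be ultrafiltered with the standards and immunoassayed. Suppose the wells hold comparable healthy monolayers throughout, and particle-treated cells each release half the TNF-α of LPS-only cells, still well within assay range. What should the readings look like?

From the cell's side, the first day brings LPS, particles and any traces of chloroform or polyvinyl alcohol that survived washing. If these killed cells or slowed division, TNF-α would fall simply because fewer cells were making it. But that would require losing roughly half the population to mimic your effect, and you have specified comparable healthy monolayers throughout, so it doesn't apply.

On day 1 the LPS is withdrawn, and each later medium change removes the accumulated cytokine. A cell could have quietened considerably by the time you sample it. However, the day 3 and day 7 samples each represent a 48-hour collection in every group, and you stipulate that release remains measurable. Fading stimulation would therefore change the absolute values without spoiling the comparison.

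Once secreted, a TNF-α molecule could stick to the filter or to receptors on a coated particle. Proportional filter losses should largely cancel, since the standards are processed too. Particle capture would lower only the treated readings, but medium changes should remove most free particles, and internalised ones cannot reach the supernatant. It would mainly deserve a spike-recovery check if you replenish particles at each feed.

I would expect the particle-treated wells to read about half the LPS-only concentration on both days, reflecting lower release per cell. Both groups may well be lower on day 7 than on day 3. Untreated wells should be low, while your assumptions don't fix where free kartogenin will fall.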